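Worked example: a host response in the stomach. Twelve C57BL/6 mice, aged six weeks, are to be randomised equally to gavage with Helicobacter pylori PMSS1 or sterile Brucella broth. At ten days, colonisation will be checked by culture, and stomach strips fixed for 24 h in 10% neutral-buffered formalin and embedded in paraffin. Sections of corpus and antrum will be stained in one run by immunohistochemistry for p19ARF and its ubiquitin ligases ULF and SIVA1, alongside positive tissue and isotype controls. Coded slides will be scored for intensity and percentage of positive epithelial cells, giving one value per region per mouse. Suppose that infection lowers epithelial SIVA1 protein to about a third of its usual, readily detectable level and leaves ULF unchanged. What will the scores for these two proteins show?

Let's start with what reaches the slide. We have a readily detectable protein falling to a third of its usual level, and another staying put. We need to ask whether staining and scoring could hide the first change or invent a second.

Chromogenic staining isn't linear with abundance. Fixation masks epitopes, amplification can saturate, and intensity grades are coarse. To lose a threefold drop, however, we would need staining so heavy that a third of the antigen still looked maximal, or so faint that controls were already near background. A readily detectable baseline argues against the latter, and ordinary antibody titration guards against the former. To invent a difference, we would need the groups to be processed or read differently, and we have the same fixation, one staining run and coded slides. We should expect a distorted ratio with the direction preserved.

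Next we might wonder whether infection changes which cells we are scoring. Inflammatory cells could add signal, and gland remodelling could shift the epithelial mix. But we are scoring only epithelium, separately by region, and ten days is early for substantial atrophy or metaplasia. That effect should be small beside a loss of two thirds of the protein.

So we expect lower SIVA1 scores in infected mice, with weaker epithelial staining and probably fewer cells counted as positive. As a rough illustration, moderate or strong staining would become weak or moderate. The drop should appear in both regions if the protein falls in both, though patchy colonisation could make it clearer in the antrum. ULF scores should overlap between infected and broth-treated mice. We can read that as a selective fall in SIVA1, without expecting its score to be exactly a third of the control value.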